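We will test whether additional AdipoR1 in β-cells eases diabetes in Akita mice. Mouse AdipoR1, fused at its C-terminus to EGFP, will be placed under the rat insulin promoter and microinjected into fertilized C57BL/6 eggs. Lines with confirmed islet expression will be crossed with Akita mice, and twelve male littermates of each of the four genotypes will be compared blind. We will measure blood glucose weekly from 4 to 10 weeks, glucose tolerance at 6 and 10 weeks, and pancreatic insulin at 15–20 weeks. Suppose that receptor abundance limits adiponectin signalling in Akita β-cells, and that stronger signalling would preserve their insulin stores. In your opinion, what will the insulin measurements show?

Akita mice carrying the transgene should have more pancreatic insulin than their non-transgenic Akita littermates. I would expect a partial rescue, with stores still well below those of both non-diabetic groups.

If receptor abundance is limiting, extra AdipoR1 will strengthen the response to circulating adiponectin, which on your assumption preserves insulin. The β-cells will still make misfolded proinsulin, however, so the underlying ER stress will persist. The two non-Akita groups should differ little, since their stores are already intact.

The EGFP deserves a moment's thought, because the C-terminus of AdipoR1 is extracellular, on the side where adiponectin binds. However, the signalling adaptor APPL1 binds the cytoplasmic N-terminal region, which is untouched, and EGFP folds as a separate domain. To erase the benefit, the tag would have to leave the added receptor almost inactive or disable the native receptors, and nothing here points to either. A somewhat less efficient fusion would still add signalling capacity, so I would keep the prediction of higher insulin content at 15–20 weeks.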